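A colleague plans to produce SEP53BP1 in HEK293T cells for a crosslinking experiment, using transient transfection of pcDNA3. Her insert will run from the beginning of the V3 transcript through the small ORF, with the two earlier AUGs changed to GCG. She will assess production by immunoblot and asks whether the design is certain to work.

**Review:** She can expect a band, because this is the very ORF, vector and cell line for which the design is established. The ORF with only its Kozak context gives abundant transcript and undetectable protein, whereas the complete native leader without upstream AUGs gives more protein than intact, truncated or unrelated leaders. The explanation remains uncertain, but her choice doesn't depend on it. The absolute amount will vary with transfection efficiency, as for any plasmid. The plan is approved as written, with the whole leader retained.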